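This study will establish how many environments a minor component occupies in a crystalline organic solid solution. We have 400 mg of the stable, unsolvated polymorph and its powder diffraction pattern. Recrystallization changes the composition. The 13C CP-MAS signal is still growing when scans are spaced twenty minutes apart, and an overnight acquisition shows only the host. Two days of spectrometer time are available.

We will ball-mill a portion dry with 1.6 mol% anhydrous CuCl2 at 30 Hz for 30 minutes, reserving the rest. The dopant mass is sample mass × (134.45/M) × 0.016/0.984, where M is the mean molar mass.

This treatment can shorten proton T1 from over 1000 s to about 1 s without changing the polymorph. Because sensitivity at fixed time scales as 1/√T1, the potential gain is thirtyfold. Merely extending the acquisition to two days would give about twofold.

Diffraction will then be repeated to check for new phases, an amorphous halo or peak shifts indicating altered composition. Any change will prompt gentler milling of a fresh portion.

Saturation recovery will use logarithmically spaced delays from 0.01 to 30 s, plus a few much longer ones to reveal poorly doped material. We will acquire overnight with a recycle delay of 1.3 × T1 and fit the minor peaks.

These settings rest on one system, and unchanged diffraction does not guarantee unchanged populations. Fitted fractions will therefore be checked against an undoped single-crystal refinement.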